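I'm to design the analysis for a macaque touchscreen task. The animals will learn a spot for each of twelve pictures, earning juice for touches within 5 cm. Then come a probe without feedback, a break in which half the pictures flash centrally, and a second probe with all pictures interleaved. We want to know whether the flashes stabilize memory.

Motivation may fade by the second probe, but interleaving spreads that over both sets. What interests me is that an approximate response earns full credit. Nothing then pushes a learner to correct a consistent bias, and an uninformative reminder probably maintains the memory with the bias in it.

A monkey aiming 4 cm high could shift 3 cm sideways and gain only 1 cm of error. I could miss most of the forgetting that the flashes prevent, and a baseline covariate wouldn't restore it. I'm extrapolating from humans, however, so I need to verify that these animals keep their offsets.

I'll compute two distances for every final touch: drift from that picture's first probe touch, and error from its target. After dropping likely baseline guesses, I'll pool conditions and ask whether mean drift is the smaller in most animals. If not, error stays primary. If so, I'll judge stabilization by uncued minus cued drift, and report error too.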